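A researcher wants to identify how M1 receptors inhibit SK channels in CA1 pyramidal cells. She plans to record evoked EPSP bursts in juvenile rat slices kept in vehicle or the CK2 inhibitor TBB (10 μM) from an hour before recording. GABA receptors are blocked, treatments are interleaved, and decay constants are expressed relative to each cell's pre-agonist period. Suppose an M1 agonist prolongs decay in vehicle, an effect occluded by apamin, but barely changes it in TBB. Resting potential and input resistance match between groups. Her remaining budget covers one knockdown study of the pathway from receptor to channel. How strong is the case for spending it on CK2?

What is the natural reading? CK2 phosphorylates calmodulin bound to SK channels and lowers their calcium sensitivity. TBB removes the agonist's effect, so most people would place CK2 between receptor and channel.

Could I get this result with CK2 outside the pathway? Yes, if SK channels had already stopped shaping the EPSP in TBB. The agonist would then have nothing to inhibit. TBB is imperfectly selective, and CK2 also regulates NMDA receptors, which supply calcium to synaptic SK channels. An hour is long enough to disturb either the channels or their calcium source.

Would her design reveal that? I doubt it. The drug is present before recording starts, and each cell is normalized to its own baseline. An already prolonged decay simply becomes 100 percent. Do the matched resting properties help? They argue against sick cells, but say little about SK activation during a burst. Interleaving handles slice variation, and GABA blockade removes changes in inhibition. Apamin occlusion implicates SK, but only in vehicle.

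What would separate the two accounts? If TBB simply prevents CK2 from inhibiting SK, the channels should remain at least as active. Baseline decay should be normal or faster, and apamin should still prolong it. If TBB has removed the SK contribution, apamin should do little. Nothing she has described distinguishes these outcomes. There is also a credible rival, since M1 couples through Gq to PKC.

I therefore judge the case too weak for her only knockdown. I am confident about the ambiguity, though unsure which kinase is responsible. I would first compare the raw baseline decay constants and apply apamin in TBB. A full apamin response would make CK2 a reasonable bet. A blunted one would make the TBB result uninformative, and I would then lean towards PKC.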